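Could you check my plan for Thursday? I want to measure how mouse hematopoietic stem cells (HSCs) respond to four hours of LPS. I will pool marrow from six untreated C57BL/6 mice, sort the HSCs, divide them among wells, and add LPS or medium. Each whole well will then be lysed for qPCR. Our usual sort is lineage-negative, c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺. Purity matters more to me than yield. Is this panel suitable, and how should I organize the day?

Your panel is suitable. What I checked was the order of the stimulus and the stain. Four hours after a mouse receives LPS, its HSCs have much less CD201, although the number in the conventional Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate appears to hold steady. Requiring CD201 in that marrow would discard responding cells, so you would use the conventional gate and report CD201 separately.

Your donors are untreated, and the cells meet LPS only after sorting. The treatment cannot affect which cells you collect, so keep CD201 for the enrichment it provides.

1. Harvest the marrow into cold buffer, pool it and filter it. Use low-endotoxin reagents so that the control cells stay unstimulated.
2. Stain with your full panel and a viability dye. Prepare compensation controls and a fluorescence-minus-one control for the CD201 boundary.
3. Gate live single cells, then lineage-negative cells, then c-Kit⁺ Sca-1⁺ cells, then CD48⁻ CD150⁺ cells, and finally CD201⁺ cells.
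4. Sort in purity mode, and reanalyze a small portion if the yield permits.
5. Put equal numbers of cells into each well, and assign wells to LPS or medium at random.
6. After four hours, lyse all the cells in each well and run the qPCR. There is no second selection, so a cell that changes its surface markers in culture still contributes its RNA.
7. Repeat with independent marrow pools, since wells from a single pool are technical replicates.

Compare LPS with medium within each pool. In your report, describe the starting population as CD201⁺ HSCs, because those are the cells whose response you will have measured.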